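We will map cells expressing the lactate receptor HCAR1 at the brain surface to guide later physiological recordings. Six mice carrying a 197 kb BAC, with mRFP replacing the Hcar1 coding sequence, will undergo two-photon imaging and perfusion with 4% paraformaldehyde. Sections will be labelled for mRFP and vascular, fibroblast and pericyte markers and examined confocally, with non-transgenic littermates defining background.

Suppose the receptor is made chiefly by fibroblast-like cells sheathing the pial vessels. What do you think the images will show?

Let's put ourselves inside a fibroblast-like cell wrapped around a pial vessel. We are transcribing native Hcar1, and the same transcription factors encounter the BAC's copy of its regulatory DNA. We therefore make mRFP, which, without the receptor's membrane-spanning sequence, spreads through our cell body and thin processes. The fluorescence outlines us, although it does not show where the receptor sits in our membrane.

Could a neighbour light up without making the receptor? An insertion site or missing enhancer can misdirect a transgene, and non-transgenic littermates would not reveal that. However, 197 kb supplies extensive native context for this small gene and buffers position effects. To mislead our map, the construct would have to switch on consistently in the wrong perivascular population or stay silent in the right one. Some variation in brightness is much more likely than either. Hcar1 in situ hybridization would provide independent confirmation, but we have no particular reason to expect disagreement.

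Now we go through anaesthesia, imaging and perfusion. Our transcription may shift, but the mRFP already present turns over far more slowly than these steps take. Paraformaldehyde fixes it in place, and antibody labelling recovers any dimmed signal. Our main hazard is being pulled away with the meninges when the skull comes off. That would leave obvious local gaps, which careful dissection limits and the live images would expose.

So we should see red, flattened cells forming sleeves along pial vessels in two-photon stacks, perhaps continuing a short way along penetrating vessels. Confocal sections should place them outside the endothelium and smooth muscle, overlapping fibroblast markers, with little signal in endothelium or capillary pericytes. Some may carry PDGFRβ, which fibroblasts share with pericytes, so position and fibroblast labelling should settle identity. Littermates should show only background, and the map should be a sound guide for our recordings.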